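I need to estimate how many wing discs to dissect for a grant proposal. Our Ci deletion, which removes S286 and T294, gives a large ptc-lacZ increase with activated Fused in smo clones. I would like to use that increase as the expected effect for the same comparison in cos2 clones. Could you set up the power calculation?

Do not carry that increase over. Without Cos2, Fused strongly stimulates Ci with intact sites, but variants missing a cluster, as yours is, tend to stay flat or fall, even when they respond strongly with Cos2. Plan a two-sided test that can detect a drop of about a third. The evidence is limited, so first pilot smo cos2 clones with and without Fused, normalized to wild-type borders, and take your variance from those. Include dose-matched wild-type Ci, whose rise will make a flat result interpretable.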